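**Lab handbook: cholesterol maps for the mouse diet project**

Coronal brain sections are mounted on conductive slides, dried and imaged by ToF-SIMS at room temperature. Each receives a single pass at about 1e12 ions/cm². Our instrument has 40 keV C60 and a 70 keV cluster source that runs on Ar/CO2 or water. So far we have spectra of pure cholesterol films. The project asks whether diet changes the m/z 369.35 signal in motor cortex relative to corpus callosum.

The demanding part of this project is the motor cortex, because it is grey matter, where an unsuitable beam can leave cholesterol almost invisible.

1. **Fix the ion before ranking beams.** We use [M+H−H2O]+ at m/z 369.35. Rankings change with polarity, and work on [M−H]− at m/z 385.35 or accompanying intact lipids calls for water.

2. **Set up water clusters first.** They show cholesterol in both grey and white matter. They also appear less prone to matrix effects, which matters when comparing regions.

3. **If water is unavailable, try C60 ahead of Ar/CO2.** Ar/CO2 fragments less, but signal also depends on the amount ejected and ionised per impact. Expect more counts from 40 keV C60, possibly because it sputters more. Inspect the cortex regardless, since C60 gives the strongest tissue signal in some labs and nearly misses grey matter in others. Whether beam energy explains this is untested.

4. **Calculate the cluster size.** Use n = beam energy / (target energy per mass × mean constituent mass). For water in positive mode, 70,000 eV / (0.20 eV/u × 18 u) gives roughly 20,000. Avoid larger clusters, because yields fall below about 0.2 eV/u. Use 0.35 eV/u for negative-mode water or positive-mode Ar/CO2.

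5. **Compare beams on spare brain at matched dose.** Average about five fresh areas each in cortex and corpus callosum, using yield = counts / (dose × area). Water's lead over C60 on films may not hold in tissue, and the rankings rest on limited work with one instrument model.

6. **Check the map before interpreting it.** Cholesterol should appear everywhere, so recheck blank grey matter with water. Compare the corpus callosum-to-cortex ratio with independently measured concentrations, because suppression can distort contrast.

7. **Reassess if the protocol changes.** Damage accumulates at high dose and in depth profiling, so C60 may lose its advantage. Its standing in frozen-hydrated tissue is unknown.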